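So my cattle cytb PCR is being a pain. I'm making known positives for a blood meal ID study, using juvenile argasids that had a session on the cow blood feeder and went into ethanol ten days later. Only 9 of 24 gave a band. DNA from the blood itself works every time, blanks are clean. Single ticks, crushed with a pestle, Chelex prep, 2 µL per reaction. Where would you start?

I'd start with whether all 24 actually fed. Juveniles often fail to feed on a membrane, so unless you picked out engorged ones, nine positives may be the right answer.

1. Check feeding. Look for swelling and a dark gut in any remaining ticks. Next time, keep only visibly engorged ones, and use thinly stretched Parafilm if uptake is poor. Larvae may be too small even for that. Ornithodoros tholozani larvae will feed immersed in heparinized cow blood overnight at 35°C (pilot this for other species), but it coats them in cow DNA, so use nymphs if you can.

2. Allow for digestion. Ten days can leave little intact host DNA in a small or partly fed tick. Preserve some on day zero, and use an amplicon under about 200 bp for older meals.

3. Test for inhibition, since Chelex leaves haem behind. Rerun negatives at 1:10, and separately spike the neat extracts with a little cow DNA. A band on dilution or a failed spike means you should dilute, add BSA at about 0.4 µg/µL, or column purify.

4. Check extraction with a tick 16S PCR. If that fails without inhibition, dry off the ethanol before crushing and digest with proteinase K at 56°C overnight before boiling.

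You can run the last two checks on your existing extracts in a day. If the spike and tick 16S both amplify, the meal was absent or digested. For dependable positives, preserve engorged ticks within 24 hours and extract on columns, with unfed siblings as negatives. Rinse them first so that surface blood can't pass for a meal.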